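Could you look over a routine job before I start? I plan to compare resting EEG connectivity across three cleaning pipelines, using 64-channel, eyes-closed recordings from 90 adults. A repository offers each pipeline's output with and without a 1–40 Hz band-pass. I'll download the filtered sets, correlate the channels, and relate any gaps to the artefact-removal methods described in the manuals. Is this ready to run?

Your comparison holds one step constant on the strength of somebody else's description of it. A description records what was meant to happen, and the files can differ. When a step is silently missing from one arm, its effect gets credited to whichever difference the manuals happen to mention.

Here that step is the band-pass. If one set lacks it, drift or mains interference could shift its correlations, and you would blame its artefact removal. I have no evidence against your repository, but the fault exists in fMRI. In the ABIDE release, the NIAK pipeline's "filtered" series equal its unfiltered ones, while the other three pipelines really are band-passed. The reason is unknown.

So add a check before running. Download both variants from each pipeline, for the same people and channels, and calculate each person's maximum absolute difference between them. Zero means that the option changed nothing. Then plot power spectra, since identical files could be both filtered or both unfiltered. Look for strong attenuation above 40 Hz, because drift removal alone can suppress the low end.

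If the filters match, go on to test the cleaning methods. If they don't, apply one filter yourself to series confirmed as unfiltered, convert correlations with z = arctanh(r), and compute each person's pipeline gaps before and after. Report that change first, and investigate artefact removal for the gap that remains.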